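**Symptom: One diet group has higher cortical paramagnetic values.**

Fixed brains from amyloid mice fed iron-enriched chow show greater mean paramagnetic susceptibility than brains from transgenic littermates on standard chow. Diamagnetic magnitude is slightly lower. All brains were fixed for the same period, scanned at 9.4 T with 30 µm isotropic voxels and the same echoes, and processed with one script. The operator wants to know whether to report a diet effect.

The usual first move is to average each component over the cortex of each mouse and compare the groups directly. That is the right move here.

**What to rule out.** Higher paramagnetic and lower diamagnetic values can be an artifact when one group has larger voxels. Going from 30 to 90 µm can shift DECOMPOSE-QSM results this way in identical tissue, imitating iron accumulation. These brains were all acquired at 30 µm and reconstructed alike, so there is no resolution difference to explain the pattern. Cropping k-space and reprocessing are unnecessary.

**What to do.** Outline corresponding cortical regions, leave out vessels and artifacts, and calculate one mean per component per animal. Estimate the difference between diets and its confidence interval, accounting for litter and cage as the design requires. Give net susceptibility alongside the two components, and state the voxel size.

**What to report.** If the statistics support it, report a diet-related increase in paramagnetic susceptibility. Describe it as consistent with more iron, and use routine ferritin and amyloid staining to support the interpretation, because neither component identifies a particular substance.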